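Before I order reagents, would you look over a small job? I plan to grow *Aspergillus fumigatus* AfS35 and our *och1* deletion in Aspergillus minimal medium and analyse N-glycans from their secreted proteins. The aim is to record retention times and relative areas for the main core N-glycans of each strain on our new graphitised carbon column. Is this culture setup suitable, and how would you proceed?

Your targets are the main core N-glycans, and *A. fumigatus* makes those perfectly well in minimal medium. That medium misleads people who are looking for the extra, Och1-dependent glycans, which AfS35 shows in Sabouraud broth but not in minimal medium. Those peaks are outside your measurement, so your setup is suitable.

1. Grow replicate cultures of both strains in one batch of minimal medium, with matching inocula, temperature and harvest time.
2. Collect the filtrates and take equal amounts of secreted protein. Carry some uninoculated medium through as a blank.
3. Release and clean up the glycans by your normal procedure.
4. Run them on the equilibrated column, confirming peak identities by mass or against standards.
5. Record each core glycan's retention time, and divide its area by the summed core glycan area.

Expect similar profiles from the two strains, and file them as core glycan references with the growth conditions noted. Order the reagents for minimal medium and proceed as planned.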